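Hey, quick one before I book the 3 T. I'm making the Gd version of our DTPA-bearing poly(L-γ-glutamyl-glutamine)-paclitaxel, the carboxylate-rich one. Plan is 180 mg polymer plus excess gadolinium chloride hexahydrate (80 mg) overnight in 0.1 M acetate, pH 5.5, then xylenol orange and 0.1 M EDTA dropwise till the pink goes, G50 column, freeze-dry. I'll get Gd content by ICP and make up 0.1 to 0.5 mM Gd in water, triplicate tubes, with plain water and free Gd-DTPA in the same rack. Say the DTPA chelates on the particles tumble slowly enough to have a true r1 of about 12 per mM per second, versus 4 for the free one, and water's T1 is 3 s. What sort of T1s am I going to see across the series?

The prediction depends on whether the gadolinium counted by ICP is really in the DTPA chelates. The 80 mg of salt supplies about 215 µmol, probably several times the DTPA present, and the backbone carboxylates will bind some of the excess, possibly clouding the mixture. Gadolinium left there would pass through G50 with the polymer and could relax water more strongly than the chelate does.

The EDTA step addresses this. Its gadolinium binding constant, about 10^17, far exceeds that of carboxylate clusters even allowing for pH, but lies well below DTPA's, at about 10^22. It should therefore strip the backbone while sparing the chelates, and G50 then removes the small Gd-EDTA. If 10% of the final gadolinium remained on the backbone with an illustrative r1 of 25, the measured r1 would be about 13.3, shortening T1 by only about 10%.

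The endpoint could come early, because the polymer competes with the dye, and protons released from EDTA can lower the pH and fade the pink. Keeping the pH near 5.5, waiting for a lasting yellow and adding a slight excess of EDTA covers both. Modest losses on the column or residual water after freeze-drying do not affect the series, since concentrations are set by ICP, provided the powder redissolves fully.

The expected values thus follow from 1/T1 = 0.333 + r1 × concentration. At 0.1, 0.2, 0.3, 0.4 and 0.5 mM Gd, the particles should give about 650, 370, 250, 195 and 160 ms. Free Gd-DTPA should give about 1,360, 880, 650, 520 and 430 ms, with water at 3 s. The slopes of 1/T1 will differ threefold. Inversion times from about 50 ms to several seconds will cover the rack, with a repetition time near 15 s for full recovery of the water tube.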